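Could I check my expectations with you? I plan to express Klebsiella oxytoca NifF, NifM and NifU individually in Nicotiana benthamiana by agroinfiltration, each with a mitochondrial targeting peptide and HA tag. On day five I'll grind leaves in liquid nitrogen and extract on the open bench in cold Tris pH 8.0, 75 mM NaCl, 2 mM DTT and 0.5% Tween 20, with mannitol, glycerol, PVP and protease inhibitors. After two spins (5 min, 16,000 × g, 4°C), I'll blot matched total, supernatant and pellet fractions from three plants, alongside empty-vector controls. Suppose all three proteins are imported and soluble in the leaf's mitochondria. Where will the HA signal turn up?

Grinding frozen tissue and thawing it into 0.5% Tween 20 should open most of the mitochondria and release their matrix contents. Spinning at 16,000 × g then brings down wall debris, starch, unbroken material and large aggregates, while free proteins stay in solution. The blot detects the HA epitope after denaturation, so it reports where the polypeptide went, whether or not it was active.

With Nif proteins on an open bench, I do think about oxygen. To mislead you, it would have to turn most of a soluble protein into sedimentable aggregates during a short, cold extraction. NifF is a flavodoxin, whose flavin simply oxidizes, and NifM is a prolyl isomerase-like protein with no oxygen-labile cluster. NifU can lose its labile iron-sulfur clusters, but it is a scaffold that normally cycles between loaded and unloaded states, so losing them gives little reason for it to precipitate. The DTT also limits disulfide cross-linking. Bench extraction is fine for this question.

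So expect HA signal in the total and supernatant lanes for all three proteins, at similar intensity with matched loading, and little or none in the pellets. A faint pellet band would fit trapped liquid or incompletely broken cells. Each protein should run near its processed size, including the tag and any leftover targeting residues. Expression may vary among the three plants, but the distribution should agree, and the empty-vector lanes should lack these bands.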